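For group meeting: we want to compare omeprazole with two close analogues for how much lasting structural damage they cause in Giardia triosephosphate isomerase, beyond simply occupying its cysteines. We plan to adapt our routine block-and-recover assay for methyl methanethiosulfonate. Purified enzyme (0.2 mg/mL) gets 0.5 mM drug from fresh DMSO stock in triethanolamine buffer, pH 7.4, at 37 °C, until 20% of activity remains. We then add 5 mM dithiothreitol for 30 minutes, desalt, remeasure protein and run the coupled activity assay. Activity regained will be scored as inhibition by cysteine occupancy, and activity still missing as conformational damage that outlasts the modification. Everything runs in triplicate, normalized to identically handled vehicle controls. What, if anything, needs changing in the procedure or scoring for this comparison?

Your final assay measures how much catalysis is missing per unit of protein. Calling that damage which outlasts the modification requires that the drug has actually come off, so it matters what else could leave activity low.

Losses from warmth, DMSO and handling are covered by your vehicle controls and protein measurement. Desalting and assay dilution should keep free drug from affecting the coupling enzyme. Omeprazole activates slowly at pH 7.4, and the analogues may differ in rate, but stopping at 20% activity with time-matched controls largely handles that. The amount of dithiothreitol is also ample, at tenfold over drug and about 700-fold over your roughly 7 µM subunits.

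Excess reductant only helps, though, if the bond is reducible and reachable. Methyl methanethiosulfonate leaves a tiny methylthio group attached through a disulfide. Activated omeprazole also forms disulfides, but its adduct is much bulkier and, at a partly buried cysteine, may be shielded from dithiothreitol in the folded enzyme. These compounds may also form some linkages that reduction cannot cleave. Nothing in your procedure shows that 30 minutes clears them, and clearance could differ among the three drugs. An analogue whose adduct simply stays on would then be ranked as the most structurally damaging. Even a recovery curve that levels off would not resolve this, because a resistant adduct gives a plateau too.

That risk affects the very comparison you want, so keep the procedure but add intact-protein mass spectrometry on the same desalted samples you assay, vehicle included, with no further reduction. Score regained activity as dithiothreitol-reversible inhibition and the remainder as dithiothreitol-resistant inactivation. Attribute that remainder to lasting conformational damage only where the enzyme has returned to its unmodified mass, or where too little modification remains to explain the loss. For any drug that stays substantially attached, report that occupancy and damage could not be separated.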